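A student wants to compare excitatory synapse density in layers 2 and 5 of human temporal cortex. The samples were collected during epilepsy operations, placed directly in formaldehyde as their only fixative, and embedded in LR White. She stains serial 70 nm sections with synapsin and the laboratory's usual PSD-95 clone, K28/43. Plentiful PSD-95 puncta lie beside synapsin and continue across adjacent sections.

1. When would this clone need replacing?

In resin sections, it can lose nearly all specific signal in autopsy cortex, and it labels nonspecifically after osmium. Either circumstance calls for screening sibling clones on that material.

2. Does either circumstance apply here?

Neither applies. Her tissue is surgical and was fixed only in formaldehyde, conditions in which K28/43 works well.

3. How should she proceed?

She should keep K28/43 with her routine controls, count PSD-95 puncta paired with synapsin, and divide by the imaged volume in each layer.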